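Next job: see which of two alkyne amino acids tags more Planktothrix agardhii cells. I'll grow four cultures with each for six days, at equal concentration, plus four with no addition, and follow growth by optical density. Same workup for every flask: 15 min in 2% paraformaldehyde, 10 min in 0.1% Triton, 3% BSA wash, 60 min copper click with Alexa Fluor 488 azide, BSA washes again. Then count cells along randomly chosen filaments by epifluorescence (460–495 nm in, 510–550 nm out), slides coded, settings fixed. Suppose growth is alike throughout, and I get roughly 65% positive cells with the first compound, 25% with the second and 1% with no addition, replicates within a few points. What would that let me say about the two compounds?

The comparison depends on green cells being green because they contain the alkyne. Planktothrix is full of pigment, and dye can stick to fixed filaments, so I should consider whether either could account for the counts.

Chlorophyll and phycocyanin emit mainly in the red, well outside the 510–550 nm window. More directly, the no-addition cultures have the same pigments and go through the same fixation, permeabilisation, copper, Alexa Fluor 488 azide and washes. Whatever green autofluorescence or stuck dye that workup produces is already included in their 1% positive cells. For background to explain 25% or 65%, the amino acids would have to make the cells far more autofluorescent or sticky, for example by damaging them. Similar growth in all flasks gives no sign of that. Background is therefore much too small to affect the ranking, and subtracting it leaves about 64% against 24%.

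The rest of the comparison is fair. Concentration and exposure time are equal, and matched growth means that neither compound gains from its cultures making more biomass. Random filament selection, coded slides and fixed settings keep my own choices out of the scoring. Cells along one filament are related, so the replicates are the four flasks per treatment, and a 40-point gap is far larger than their spread of a few points.

What I have measured is the share of cells retaining enough clickable label to be seen, which reflects uptake, incorporation and retention together.

I could say that both compounds tag P. agardhii well above background without evidently affecting growth, and that the first tags about 2.6 times as large a share of cells as the second. At this concentration and six days of exposure, the first compound is the one to use.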